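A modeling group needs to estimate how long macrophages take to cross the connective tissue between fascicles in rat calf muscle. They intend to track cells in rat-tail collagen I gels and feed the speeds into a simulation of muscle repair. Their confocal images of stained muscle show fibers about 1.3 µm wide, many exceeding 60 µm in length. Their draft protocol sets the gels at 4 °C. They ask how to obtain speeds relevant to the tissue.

Cell tracks depend on the fibers encountered, and those fibers take shape during gelation. Cooling enlarges them, but probably too little here, so the simulation would inherit speeds from the wrong architecture. Filling the solution with polyethylene glycol (PEG) restricts the space available to collagen and promotes bundling.

The dose follows from geometry. A coil of hydrodynamic radius R nm occupies 4πR³/3 × 10⁻²⁴ liters. At c mg/mL and molar mass M g/mol, each liter holds 6.02 × 10²³ × c/M coils. Multiplying gives the fractional volume occupancy, 2.52cR³/M. Full occupancy therefore requires c = M/(2.52R³), about 200 mg/mL for 8 kDa PEG if R is 2.5 nm.

Occupancy alone does not fix the outcome. Heavier PEG gives smaller fibers, perhaps because viscosity impedes assembly, although uncrowded fibers remain finest. Hence choose 8 kDa.

Combine 400 mg/mL PEG in PBS equally with neutralized 2.25 mg/mL collagen, add cells, gel at 37 °C for an hour and wash twice. These trends rest on one laboratory's work, so verify dimensions against the muscle before tracking. Report stiffness alongside speed, because bundling raises it severalfold.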